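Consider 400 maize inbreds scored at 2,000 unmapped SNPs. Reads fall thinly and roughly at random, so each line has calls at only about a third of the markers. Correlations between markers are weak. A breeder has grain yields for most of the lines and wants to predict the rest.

A hasty analysis would find masked-call R² near zero and wrongly conclude that nothing can improve on marker means.

Let x be a centered genotype. GBLUP uses relationships G(i,k) proportional to Σ x(i,j)x(k,j), summed over markers j. Mean filling sets missing x to zero. With call probability p, a product survives with probability p², here one ninth.

Now suppose an imputer puts a faint signal s, with noise of standard deviation σ, into each of M lost products. Summed signal grows as Ms, while independent noise grows as σ√M. Their ratio, (s/σ)√M, can be appreciable even when s/σ is tiny. Per-marker R² = 1 − Σ(true − imputed)²/Σ(true − mean)² never sees this pooling. Lowering p worsens recovery while increasing the share of products left to restore.

Real errors are correlated, so this is a plausible account that needs a direct check. Impute all inbreds jointly by iterative random forest regression of each marker on the rest, excluding yield and keeping fractional values. Compare against means on the same repeated folds, and use whichever matrix gives predictions better correlated with held-out yield.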